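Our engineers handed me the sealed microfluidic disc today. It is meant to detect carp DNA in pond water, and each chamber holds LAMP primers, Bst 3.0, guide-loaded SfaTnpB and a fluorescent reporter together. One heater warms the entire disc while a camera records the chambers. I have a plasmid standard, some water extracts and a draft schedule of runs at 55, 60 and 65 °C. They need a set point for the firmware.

Each chamber is a one-pot reaction, so the nuclease must work at whatever temperature I amplify. All three scheduled runs could make plenty of DNA and show the camera nothing. SfaTnpB's stand-alone tolerance of about 55 °C is only a ceiling. Since it cuts reporters repeatedly, I can afford amplification too weak for a gel.

I'll run discs at 42, 44, 46, 48, 50, 52 and 54 °C, checking the actual chamber temperature. Each gets chambers with about 1,000 copies and chambers without template, and my score is the reporter difference between them.

I'll also test cleavage on fixed, heat-inactivated amplicon with and without primers and polymerase, and reduce whichever inhibits. Then I'll repeat the cooler runs with a dilution series. The firmware gets the setting that consistently finds the fewest copies in 40 minutes with dark blanks, probably 46–48 °C.

That estimate may shift with our primers, so I'll extend the range if an endpoint wins. Finally, pond extracts and DNA from related fish must agree with qPCR.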